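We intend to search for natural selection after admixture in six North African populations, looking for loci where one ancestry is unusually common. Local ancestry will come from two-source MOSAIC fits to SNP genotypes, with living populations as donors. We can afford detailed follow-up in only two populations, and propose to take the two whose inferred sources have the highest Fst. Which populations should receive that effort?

Source Fst bears almost no relation to expected local ancestry accuracy in real human MOSAIC fits. Rst, which scores how differently the donor panels relate to the two sources, bears a modest one.

**Question 1. Why does this matter for a selection scan?**

The scan averages ancestry calls at each locus, so poor calls can hide a real excess or suggest a false one. Choosing the two largest Fst values gives no assurance of good calls. The choice should draw on Rst and expected accuracy jointly.

**Question 2. What should we calculate for each population?**

Label every segment with its most probable ancestry to form partial source genomes a and b. Put aside any fit with nearly no minor ancestry, where Fst cannot be estimated properly. Obtain Weir–Cockerham Fst, F, for the source pair and for each source against each panel p, using each site's own counts and totalling numerators and denominators before dividing. Then calculate:

Rst = average across panels of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]).

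Next, use the haploid ancestry probabilities X at G positions to calculate the following, and take its mean over ancestries:

E[r²] ≈ [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G].

Expect true accuracy to fall short of this figure, with a gap that depends on Rst.

**Question 3. What if the population with the highest Fst has much the lowest Rst?**

No validated threshold rules it out, but it needs investigation. Check whether the same panel lies closest to both sources, date the event by another method, and consider a model with fewer sources. Simulate the event with the sources excluded from the donors, and see whether worse donors lower both Rst and true accuracy. If the panels look responsible, closer donors are worth trying first, though they may not rescue the fit. Meanwhile, give the follow-up to the two populations best supported by Rst and E[r²] together.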